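Dear Tomas,

How much can a disabled protein still do? Consider a plant hormone receptor remodelled to respond to a synthetic chemical. At high doses the original hormone still triggers it, probably because the binding pocket retains some affinity, so two supposedly separate switches interfere.

Or consider mouse fibroblasts in which the protein large T holds down the damage sensor p53. Given severe, prolonged damage, they can still activate p53's target genes, probably because the restraint is only partial. In each case the activity was lowered, then assumed gone, and a demanding test exposed it. Your proposal brought both to mind.

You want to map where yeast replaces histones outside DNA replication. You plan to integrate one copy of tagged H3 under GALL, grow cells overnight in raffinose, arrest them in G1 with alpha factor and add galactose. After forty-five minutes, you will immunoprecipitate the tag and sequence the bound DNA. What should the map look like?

Your interpretation needs a silent period, and a faint activity sustained through such a period can rival the real signal. GALL stands where the remodelled receptor and restrained p53 stood, while overnight accumulation supplies the magnification. Tagged histone made early can enter chromatin during replication. I would expect broad background beneath your peaks, making quiet regions seem to exchange histones.

With the receptor, you can lower the hormone dose. Lowering galactose won't help you, because this background comes before it. Change the promoter instead. Full-length GAL1 is about fifty times stronger than GALL and also tighter in raffinose, probably because it keeps both adjacent Gal4 sites required for full Gal80 repression. Confirm this in your raffinose medium with single-copy, stable fluorescent reporters, subtracting cells without a reporter. Then put H3 under GAL1, and immunoprecipitate an arrested sample without galactose to see how much tag is already there.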